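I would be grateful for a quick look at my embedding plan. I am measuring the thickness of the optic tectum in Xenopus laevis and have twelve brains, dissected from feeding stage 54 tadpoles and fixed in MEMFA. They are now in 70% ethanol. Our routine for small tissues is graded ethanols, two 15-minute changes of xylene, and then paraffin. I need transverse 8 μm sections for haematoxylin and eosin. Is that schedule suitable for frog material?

How well a frog specimen cuts after brief clearing can depend on how much yolk it contains. Whole blastulae and gastrulae are full of it, and they are reported to section better after 12–16 hours in xylene followed by one hour in wax at 65°C. The suggested reason, still untested, is that dense yolk gives up alcohol slowly and so keeps wax out.

Your brains come from feeding stage 54 tadpoles, which used up their yolk long ago. That reason for extending the clearing is absent. No benefit has been shown for such tissue, and the ordinary warning that prolonged xylene makes it brittle still applies.

Go ahead with your routine. Dehydrate through graded ethanols, finishing in fresh absolute ethanol. Give the two 15-minute xylene changes and check that the brains have turned translucent. Infiltrate with paraffin as you normally do, orient for transverse sections, and cut at 8 μm. As with any new batch, cut one block first to confirm that it ribbons smoothly and that the tectal layers are undamaged.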